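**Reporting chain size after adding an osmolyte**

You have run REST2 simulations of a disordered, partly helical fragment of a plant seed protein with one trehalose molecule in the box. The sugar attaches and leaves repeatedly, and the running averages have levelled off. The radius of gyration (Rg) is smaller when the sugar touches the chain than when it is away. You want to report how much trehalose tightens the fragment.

**Likely problem:** The sugar-free frames may be too expanded to represent the protein alone. The excess can be about 1 Å despite apparent convergence, enough to explain the whole gap. Capture of compact conformations may be responsible, but evidence is limited, so check your own system.

**Fix:**

1. Simulate the fragment without trehalose (apo), matching the force field, box, temperature ladder and approximate length. Until then, the sugar's effect is undetermined.
2. In the unscaled replica, call frames bound when any protein and sugar heavy atoms are within about 6 Å.
3. Report Rg(bound) − Rg(apo), adding blocking errors in quadrature.
4. Report Rg(unbound) − Rg(apo) too. If it rivals your original gap, that gap does not demonstrate tightening.

**If the difference disappears:** Compact helical states may still have gained population. Calculate Sα = Σ(1 − x⁸)/(1 − x¹²) over six-residue windows, where x is RMSD from an ideal helix divided by 0.8 Å. Compare the low-Rg, high-Sα population in the apo and bound ensembles, varying both cutoffs.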